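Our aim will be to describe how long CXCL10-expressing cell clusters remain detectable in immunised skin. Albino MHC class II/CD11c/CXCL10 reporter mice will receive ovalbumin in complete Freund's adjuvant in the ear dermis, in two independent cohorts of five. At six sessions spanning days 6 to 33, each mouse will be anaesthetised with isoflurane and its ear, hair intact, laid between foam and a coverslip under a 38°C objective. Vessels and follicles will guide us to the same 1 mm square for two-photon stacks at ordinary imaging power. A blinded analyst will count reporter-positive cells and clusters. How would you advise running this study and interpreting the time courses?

Following the same field in each mouse suits a question about duration, because it separates change over time from the large differences between animals and between patches of skin. Vessels and follicles provide stable landmarks, and blinded counting in two cohorts gives a useful check on reproducibility.

The point to weigh is whether six imaging sessions could themselves sustain the clusters. That would require tissue injury sufficient to induce CXCL10 and keep cells gathered until the next visit, about five days later on average. The usual sources of such injury are largely absent here. Albino skin lacks the melanin that absorbs infrared light and causes laser burns, the hair is left intact so there is no depilation irritation, and the ear is cushioned without surgery at near body temperature. Ordinary two-photon power under these conditions should cause little disturbance, and any minor response would be expected to settle between sessions. Complete Freund's adjuvant, by contrast, leaves a depot that drives strong local inflammation for weeks. Imaging is very unlikely to shape the time course appreciably against that background.

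For the analysis, define a cluster in advance by cell number and spacing, and hold stack depth, acquisition settings and intensity thresholds constant. Plot cell and cluster counts for each mouse, treating the ten mice as the replicates and showing the cohorts separately. Report disappearance as falling between the last positive session and the next one. Clusters still present at the final session lasted to at least day 33, and a cluster recurring at one location describes a persistent site whose individual cells may turn over.

I would run the study as designed and interpret the curves as the persistence of CXCL10 reporter-positive clusters in skin immunised with ovalbumin in complete Freund's adjuvant.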